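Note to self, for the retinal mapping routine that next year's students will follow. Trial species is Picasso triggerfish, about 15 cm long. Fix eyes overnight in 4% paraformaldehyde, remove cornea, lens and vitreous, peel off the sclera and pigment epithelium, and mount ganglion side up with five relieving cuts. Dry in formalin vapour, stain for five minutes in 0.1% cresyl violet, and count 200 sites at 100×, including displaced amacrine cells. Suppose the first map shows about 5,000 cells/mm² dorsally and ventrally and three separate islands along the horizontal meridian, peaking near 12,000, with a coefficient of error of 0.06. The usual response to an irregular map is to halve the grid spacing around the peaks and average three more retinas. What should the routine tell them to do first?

Your three islands could be real specialisations, since fish can have more than one, or they could be a continuous horizontal streak with two stretches undercounted. The coefficient of error won't decide that, because it describes the precision of the total and says nothing about cells you couldn't see.

Could the grid be responsible? A coarse one can break a narrow streak into beads, but refining it only around the peaks would neglect the gaps, and more retinas would repeat any fault in preparation. Including amacrine cells tends to flatten contrast, without obviously cutting a band into three. Uneven shrinkage is unlikely to produce a 2.4-fold difference, and any cut crossing the meridian will be evident on the slide.

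The preparation is harder for me to dismiss. Stain very heavily and crowded cells merge, but stain lightly and cells under thick axon bundles or leftover vitreous barely show. Clearing the vitreous has a similar tension, since too much force strips the ganglion cell layer and too little leaves a barrier to the dye. With five minutes of stain on an intact wholemount, I'd lean towards patchy understaining, particularly in the thicker central retina. There is also no bleaching step, so pigment left after peeling could hide cells. Any of these could put false gaps in a streak. That is only a risk so far, but the slide you already have can test it in about an hour.

So have the routine tell them first to put that slide back under the microscope and examine the gaps between the islands, focusing through the whole layer and comparing them with the peaks for pale cells, overlying fibres or vitreous, pigment and tears. Obscured or damaged gaps mean correcting the preparation before using more fish, while clean, well-stained gaps justify the finer grid along the whole meridian and the extra retinas. I'm confident in that order, and only moderately inclined to think the islands will join into a streak.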